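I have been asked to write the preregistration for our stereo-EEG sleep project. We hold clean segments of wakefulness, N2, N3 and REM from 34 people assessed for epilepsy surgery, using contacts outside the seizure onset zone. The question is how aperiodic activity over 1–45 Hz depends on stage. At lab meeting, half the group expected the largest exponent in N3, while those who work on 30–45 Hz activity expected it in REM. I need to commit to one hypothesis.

Both camps are reasoning from straight-line slopes, and neither ranking should survive once I model the bend in these spectra. Sliding that bend downward exposes more of the descending limb, so a broadband line gets steeper with no change in the true exponent.

My hypothesis will therefore concern knee frequency. It should be highest awake and much lower in N3 than in N2 or REM. I expect the knee-model exponent to be about level across sleep, though higher awake. REM may have a higher knee than N2, but I will leave that secondary.

First comes power. Assuming normality and equal variances, d = √2·Φ⁻¹((δ+1)/2), so a Cliff's δ around 0.8 for the N3 contrasts means d approaching 2. That is a tentative, region-level expectation, so I will check that 34 patients suffice for half of it. I will also set an equivalence margin for the exponent now, because a nonsignificant difference cannot establish similarity.

Next I will plot each stage's Welch spectrum, from 15-second windows, on log-log axes and look for the bend. I will fit log10 P(f) = b − log10(k + f^χ) with k free and again with k at zero, permitting eight peaks at most, each 1–12 Hz wide.

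Within each stage I will compare BIC = N·ln(MSE) + p·ln(N). Here N counts frequency bins, and p is three per peak plus three with a knee or two without. The knee should win by a few points. R² will not help, since false peaks can soak up the curvature.

Then I will compare knee frequency, k^(1/χ), within patients, flag values beyond 1–45 Hz, and report both exponents beside it. A steeper line with a lower knee and level χ will be described as a knee shift.

Finally, I will fit a line from 1 Hz to the knee, because the supposed plateau may itself tilt differently by stage.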